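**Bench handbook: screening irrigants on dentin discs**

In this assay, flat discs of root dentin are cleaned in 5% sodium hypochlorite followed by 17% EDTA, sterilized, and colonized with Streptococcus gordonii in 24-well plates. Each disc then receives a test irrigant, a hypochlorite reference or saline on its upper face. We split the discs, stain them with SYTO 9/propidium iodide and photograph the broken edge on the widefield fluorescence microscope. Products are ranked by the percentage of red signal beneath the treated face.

The cleaning bath pairs hypochlorite with EDTA, which can make even sterile dentin stain red. Eroded matrix probably retains dye, producing a glow that fades inward like killing, whatever the specimen shape or microscope.

1. **Remove hypochlorite from cleaning.** Use saline, the shortest sonicated 17% EDTA bath that opens tubules, and ultrapure water. Neither washing nor thiosulfate repairs degraded collagen.
2. **Give sterile discs every complete treatment.** The reference still damages dentin, and saline discs cannot reveal that background. Keep untreated sterile and colonized discs as baselines.
3. **Match exposure, gain and depth.** Background is strongest at the treated face. Evidence for it is limited and no correction factor exists, so you need your own measurement.
4. **Score only bacterial signal inside tubules, at high magnification.** Haze and rings can come from matrix. Your criteria should find almost no killing in sterile discs.
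5. **Rank by culture if the signals overlap.** Colony counts are unaffected. Label the fluorescence as confounded.
6. **Report green survivors alongside the killed area.** Percentage red alone may flatter hypochlorite.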